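When studying horse skin by histology after intradermal injection of lipid-complexed DNA, it is natural to shave early so that irritation settles, scrub with chlorhexidine at injection, and expect an intact epidermis at saline control sites. Instead, neck skin shaved a few days before biopsy, and aseptically prepared at injection and again at biopsy 24 hours later, shows microscopic epidermal ulcers. They occur at saline and treated sites, even a centimetre from the injection. Shaving plus scrubbing is enough to cause this ulcerative inflammation, without any injection. Do not take normal-looking skin before injection as proof that the epidermis will be intact.

Which step does the damage isn't established. The early shave may be responsible, but so may fresh injury from scrubbing, so don't assume that a longer wait will help. The problem is known in healthy horses whose skin is both shaved and scrubbed. Whether it extends to clipping alone, other antiseptics or other species isn't established, so don't assume that those are safe.

If the epidermis matters, first biopsy uninjected patches in two or three horses on your planned schedule, and read the H&E sections blind. Compare skin that is untouched, shaved only, clipped and scrubbed, and shaved and scrubbed. The first remedy to try, though unproven, is to postpone shaving until immediately before biopsy, or to use gentler antisepsis if the ulcers follow scrubbing.

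In the main experiment, give each horse an identically prepared contralateral saline site, including any lidocaine. Also include prepared but uninjected skin. Add vehicle-only animals, since even saline sites can hold more cytokine-positive dermal cells in horses given DNA. Injected sites, including saline sites, show mainly lymphoid perivascular dermatitis. Do not dismiss dermal infiltrates as shaving and scrubbing background, since the cationic lipid SAINT-18 alone draws in more myeloid cells than saline does.

For dermal endpoints, shaved and scrubbed skin remains usable, and treatment differences are still detectable. Stain for calprotectin, count positive cells in five random fields in each of the papillary and reticular dermis, and compare treated and saline sites within each horse. These counts reveal differences that H&E inflammation scores miss, most clearly in the reticular dermis, although not for every formulation. Start with such counts in similar injection studies too.

Dermal counts cannot recover epidermal effects, which preparation damage may hide. Attribute ulcers to a formulation only when they exceed those at identically prepared control sites. If the controls are ulcerated too, do not conclude from similar scores that the formulation is safe for the epidermis.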